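An antibody that marks where blood-vessel cells secrete a protein also pins that protein to its exit. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, probably because trapped cargo stalls membrane retrieval. The drug gets all the credit.

Similarly, a slow calcium indicator, strongly expressed in the mouse dentate gyrus, makes the neurons it reports on more excitable and can cause seizures. Each reporting tool has become a treatment.

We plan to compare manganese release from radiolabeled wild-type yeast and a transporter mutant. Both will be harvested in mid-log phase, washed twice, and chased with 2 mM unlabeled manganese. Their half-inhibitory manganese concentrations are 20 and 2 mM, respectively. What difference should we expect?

One assay reagent bathes both strains, and an active reagent can disturb a weakened system more than a robust one. Like the antibody, the chase could exaggerate another treatment's effect, here the mutation's. As with the indicator, the amount matters.

Suspect misleadingly slow release from the mutant. In zinc-sensitive bacteria, a chase near the inhibitory concentration can slow label loss, probably through overload. Yeast needs its own check, with the chase treated as a dose:

1. Confirm each strain's tolerance in the assay medium.
2. Add a 0.2 mM chase for both, keeping a large excess over tracer.
3. Measure total cellular manganese by ICP-MS before and after chasing.
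4. Wherever manganese soars and label loss slows, lower the dose before comparing strains.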